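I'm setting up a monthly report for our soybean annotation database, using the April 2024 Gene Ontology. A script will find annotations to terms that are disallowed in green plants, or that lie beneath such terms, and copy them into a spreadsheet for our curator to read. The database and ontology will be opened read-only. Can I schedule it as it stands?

Yes, you can. Those restrictions cost you known functions when they are used to delete whole branches. In the April 2024 release, doing so for green plants removes some curated annotations, including ones on Arabidopsis root genes. Your script has read-only access and merely copies records for a person to assess, so every soybean annotation stays where it is. A valid annotation that lands in the spreadsheet simply gets read. Include the gene, term, triggering restriction and source reference in each row for the curator's convenience, and schedule the report.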